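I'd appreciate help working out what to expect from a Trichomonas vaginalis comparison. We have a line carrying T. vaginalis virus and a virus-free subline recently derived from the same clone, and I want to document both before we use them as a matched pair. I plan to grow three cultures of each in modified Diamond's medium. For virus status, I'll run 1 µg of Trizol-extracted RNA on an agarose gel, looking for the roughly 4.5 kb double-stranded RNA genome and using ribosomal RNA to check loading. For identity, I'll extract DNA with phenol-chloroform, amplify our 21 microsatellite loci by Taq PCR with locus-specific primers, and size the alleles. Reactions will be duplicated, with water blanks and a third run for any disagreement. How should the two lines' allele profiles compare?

Let's start with what each assay sees. The gel looks at RNA, where the viral genome sits, while the microsatellite PCR looks at the parasite's nuclear DNA. Both lines came from one clone, so we need a route by which losing the virus could change either that DNA or our reading of it.

Could the primers bind the viral genome and give extra alleles in the infected line? Phenol-chloroform extraction can carry double-stranded RNA along, so it may well be in the tube. But this virus replicates in the cytoplasm without a DNA stage, we have no reverse transcription step, and Taq copies RNA very poorly under ordinary PCR conditions. We would also need two suitably oriented chance primer matches within about 4.5 kb, giving a product near the expected allele size. Even simply soaking up primers would need good matches and enough viral RNA to compete with a large primer excess. We can set this aside.

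Could the repeats have changed while the subline was being derived? Microsatellites do mutate by slippage, and passing through a single cell can fix a rare variant. With a recent derivation and only 21 loci, though, we would most likely see no change, or at most an isolated shift of a repeat unit. Stutter or a sizing error can mimic that, and our duplicate and third runs should resolve most such calls.

So we expect identical allele profiles at all 21 loci in all six cultures, with the roughly 4.5 kb band in the infected line only and comparable ribosomal RNA in both. One reproducible small shift would still fit a shared origin, whereas differences at several loci would point to a mix-up or cross-contamination. Matching profiles, together with that gel, would document the lines as a matched pair of the same clonal background.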